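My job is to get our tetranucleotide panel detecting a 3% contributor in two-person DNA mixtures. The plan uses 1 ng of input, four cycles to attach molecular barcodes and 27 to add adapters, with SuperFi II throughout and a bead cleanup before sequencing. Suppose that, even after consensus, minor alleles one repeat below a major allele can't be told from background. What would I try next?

I'd be tempted to buy a more accurate enzyme for the longer PCR. But that means picking a tool by its rating for a different error, and picking a stage by its length. When copies are made from copies, an early fault can pass to most descendants, and a majority vote then endorses it.

My background would be stutter from strand slippage, whereas fidelity ratings describe substitutions. A slip during barcoding can take over a barcode family. I could spend weeks on the adapter PCR and wrongly decide that 3% is beyond the panel.

The barcoding enzyme comes first. Phusion Hot Start II gives roughly half the stutter of SuperFi II, an unexplained gap, since both proofread and have binding domains. Swapping it into the four barcoding cycles about halves even raw stutter, while swapping it into the adapter cycles removes only a quarter. The twofold advantage survives consensus.

I'll try 0.1 U Phusion per 10 µL in its own buffer, with six-minute annealing near 59 °C, and leave the adapter enzyme alone. As the evidence covers only one panel, I'll run both versions on the same known single-source DNAs and measure stutter per locus before and after consensus. Then I'll reset the thresholds and return to the mixtures.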